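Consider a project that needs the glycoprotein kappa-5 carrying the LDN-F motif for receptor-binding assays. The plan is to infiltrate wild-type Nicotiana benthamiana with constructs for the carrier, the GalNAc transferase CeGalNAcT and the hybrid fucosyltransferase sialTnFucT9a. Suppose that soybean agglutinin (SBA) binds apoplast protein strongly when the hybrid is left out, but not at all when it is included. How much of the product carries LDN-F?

The lectin cannot say, because it loses binding whether GalNAc is masked by fucose or missing. This hybrid makes limited LDN-F and substantial fucosylated terminal GlcNAc, so assuming full conversion overestimates the yield. Whether the GalNAc is never added or later removed is unknown.

Replace the hybrid with Schistosoma mansoni FucTD or FucTE, which put LDN-F on most glycans without detectable side product. Infiltrate each Agrobacterium culture at a final optical density of 0.1 to 0.5, include a control without added fucosyltransferase, and collect apoplast fluid after five to six days. Screen with SBA and an anti-LDN-F blot.

Confirm each new combination once. Release glycans from purified carrier, label them with anthranilic acid, and record negative-ion MALDI-TOF spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. With core xylose and fucose, LDN-F appears at m/z 1860 and the digestion-resistant side product at 1657.

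If neither appears, check loading and transferase activity. If 1657 is substantial, report a mixture. If 1860 dominates and 1657 is absent, keep the construct and begin the binding assays.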